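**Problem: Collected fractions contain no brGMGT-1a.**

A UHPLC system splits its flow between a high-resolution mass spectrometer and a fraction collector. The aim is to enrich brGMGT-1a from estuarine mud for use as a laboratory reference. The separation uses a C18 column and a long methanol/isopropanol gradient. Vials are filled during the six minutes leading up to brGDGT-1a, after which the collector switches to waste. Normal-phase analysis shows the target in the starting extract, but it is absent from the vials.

Extend collection through brGDGT-1a and for at least a minute beyond its apex. Expect brGMGT-1a to emerge as a doublet some 0.4 and 0.7 minutes behind that apex. Early collection suits bridged isoprenoid tetraethers, which precede their unbridged forms on C18, but it probably sends this branched target to waste. The reason for the difference is unknown.

1. Inject a little starting extract and record the time of protonated brGDGT-1a at m/z 1022.010.
2. Plot m/z 1019.994. Give priority to the sixty seconds after that time, tail included, before checking the rest of the chromatogram.
3. Set mass windows to about 3 ppm. With two carbon-13 atoms, brGMGT-1a falls only about 9 ppm short of brGDGT-1a, so broad windows mix their signals where they overlap.
4. Record a product-ion spectrum for each candidate and compare it with published spectra. Easy loss of a complete alkyl chain indicates an unbridged lipid, while the bridge suppresses this loss. Mass and position cannot settle the matter, because brGDGT-1b has the same formula as the target.
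5. Run the characterised extract in both separation modes and check that the distributions agree. Do not assume which normal-phase isomer belongs to either half of the doublet.
6. Set the collection times from your own measured offsets, allowing for the delay between detector and collector. Reinject a portion of each fraction. Some brGDGT-1a will probably be present because the compounds elute so close together.
7. To compare fractions, add an internal standard to each portion before injection. Integrate both verified peaks, total [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ where present, and normalise to the standard. These areas cannot give true compound ratios or purity without response factors.

The suggested timing has support from only one reversed-phase method. Recheck the spacing and splitting whenever the column, gradient or source material changes, and locate more highly methylated brGMGTs independently.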